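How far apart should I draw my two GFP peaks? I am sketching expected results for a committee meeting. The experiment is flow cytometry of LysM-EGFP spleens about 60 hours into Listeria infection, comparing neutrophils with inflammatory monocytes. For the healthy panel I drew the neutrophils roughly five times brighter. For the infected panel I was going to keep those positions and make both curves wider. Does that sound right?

Best answer: Draw them nearly coincident, with a ratio of medians close to one. EGFP follows lysozyme promoter activity, which can shift with activation and maturity, and these cells reach similar brightness in established splenic listeriosis. Widening the resting peaks misses that shift. Label the sketch as qualitative, since the evidence is sparse.

To test it, run healthy and infected spleens at identical settings. Identify CD11b-positive cells by antibodies alone (Ly6G-positive, Ly6C-intermediate neutrophils and Ly6G-negative, Ly6C-high monocytes), then overlay their EGFP. Use a brightness cutoff only where those overlays actually separate.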